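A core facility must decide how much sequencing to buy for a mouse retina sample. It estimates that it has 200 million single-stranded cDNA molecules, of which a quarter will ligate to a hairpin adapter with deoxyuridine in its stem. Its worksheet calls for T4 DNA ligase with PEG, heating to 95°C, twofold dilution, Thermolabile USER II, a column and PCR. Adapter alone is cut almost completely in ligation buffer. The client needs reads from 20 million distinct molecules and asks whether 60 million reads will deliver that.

**1. Will the proposed sequencing meet the target?**

It is unlikely to. Although free adapter cuts well, USER II opens only about a tenth of ligated product in the heated mixture, and closed hairpins amplify poorly. Allowing 90% column recovery, 50 million ligated molecules give roughly 50 × 0.1 × 0.9 = 4.5 million usable templates. Extra reads or cycles would mostly add duplicates.

**2. What change makes the target plausible?**

Purify before digestion, using a silica column that retains short single strands. To the 16 µL water eluate, add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL). Incubate at 37°C for 15 minutes and purify again. Multiplying ligated molecules by first recovery, cleaved fraction and second recovery gives roughly 50 × 0.9 × 0.85 × 0.9, or 34 million templates.

**3. What should be checked before ordering?**

These planning values come from model oligonucleotides, and trace samples may recover less well. Measure recovery with a product-sized oligonucleotide, and check cleavage on a ligated, heated and purified mimic, comparing its intact band with and without enzyme.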